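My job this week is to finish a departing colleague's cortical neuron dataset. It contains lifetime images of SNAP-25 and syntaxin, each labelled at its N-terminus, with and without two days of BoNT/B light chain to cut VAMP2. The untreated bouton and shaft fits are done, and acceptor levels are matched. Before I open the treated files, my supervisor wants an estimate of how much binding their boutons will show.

Only the unlabelled SNARE was cut, so my two probes can still pair. Guessing zero would confuse proximity with the ability to fuse. Two silent days should clear the post-fusion cis complexes, taking nearly all the shaft signal and an equal amount from boutons. The bouton excess should survive, probably as binary complexes promoted by the active zone.

My estimate is therefore untreated bouton minus adjacent shaft, likely a little over 10%. I expect lingering hotspots, and I will judge cleavage by VAMP2 staining and the loss of shaft FRET.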